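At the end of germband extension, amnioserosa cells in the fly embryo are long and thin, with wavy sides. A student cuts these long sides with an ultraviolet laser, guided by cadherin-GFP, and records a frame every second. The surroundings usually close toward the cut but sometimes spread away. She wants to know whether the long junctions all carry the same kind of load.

Most people would first sort the cuts by direction and label the spreading ones tensed. That assumes each shot destroys the same structures.

Consider how the movie arises. The laser damages a volume. Because these cells are thin and overlap, that volume sometimes includes a nucleus, which cadherin-GFP does not reveal. If a fraction h of shots hit nuclei, then

P(outward) = h × P(outward | hit) + (1−h) × P(outward | spared).

Hits are associated with outward movement, so the first term could supply every spreading case. Only P(outward | spared) bears on junctional tension, and one colour cannot isolate it.

It follows that she must add histone-RFP, take a stack just before firing, and avoid every nucleus, including neighbours', by the damage radius seen in pilot cuts. She should then reimage, score hits blind to direction, and report the groups separately. Since the link is correlational, deliberate shots over nuclei provide a useful comparison.

Her existing outward cases stay unexplained. Local tension becomes a candidate only if spreading continues with nuclei spared.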